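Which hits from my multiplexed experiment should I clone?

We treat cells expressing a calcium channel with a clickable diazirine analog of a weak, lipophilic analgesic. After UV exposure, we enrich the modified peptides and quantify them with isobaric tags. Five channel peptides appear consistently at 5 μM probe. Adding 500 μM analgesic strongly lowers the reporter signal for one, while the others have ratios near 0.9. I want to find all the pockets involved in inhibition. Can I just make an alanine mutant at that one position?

Best answer: That hit deserves priority, but the other four are still open. Isobaric tags change the readout, while the binding competition is the same as with purified protein.

At equilibrium, your expected ratio is (1 + P/Kp)/(1 + P/Kp + L/KL). P and L are free probe and analgesic concentrations, and Kp and KL are the respective dissociation constants. Hypothetical values of 1 μM and 500 μM give 6/7, or 0.86, for a true shared site. A pocket that holds both compounds could also stay labeled.

I would proceed like this:

1. Tabulate confident adducts, and treat regions you cannot detect as untested.
2. Normalize reporter intensities to channel abundance in the input. Enrichment removes unlabeled peptides, so true efficiency, labeled/(labeled + unlabeled), requires an unenriched run.
3. Spend your next tag set on a probe series spanning its active range, perhaps 1, 3, 10, 30 and 100 μM. Favor peptides that appear early and plateau, and make sure the beads are not saturating. Brightness alone says little.
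4. Replicate the competition at low probe, going down to your quantification limit for resistant peptides. Even then, a real site may resist.
5. Among sites labeled at low concentration, rank protected ones first and reproducible unprotected ones next. Pursue the latter when structural, simulation or functional evidence agrees. Nonsaturating sites and those needing high doses come last. Downgrade any site whose domain can be removed without losing inhibition.
6. Dock probe and analgesic in the inhibited state. Your adduct may be one or two helical turns from the pocket, so that single alanine could miss.
7. Mutate lining residues and record currents with and without analgesic. If inhibition partly survives, revisit the unprotected candidates.

Support for this concern comes from a single protein, and its cause and frequency are unsettled. Check your ranking against any established site, and report unprotected hits as unresolved.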